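Blue light flickers on a mouse's head as it waits, then explores a maze. Even in controls whose neurons cannot respond, this can wipe out the preference for a new arm, possibly through distraction, leaving no memory deficit to detect.

Red blood cells in plain buffer can likewise make a poor control. Some burst unaided, whereas added protein can protect them, probably by coating surfaces. Subtract the buffer reading, and a test protein's modest destructive activity vanishes.

Both baselines have drifted toward the effect being sought. Now consider a scheduling question.

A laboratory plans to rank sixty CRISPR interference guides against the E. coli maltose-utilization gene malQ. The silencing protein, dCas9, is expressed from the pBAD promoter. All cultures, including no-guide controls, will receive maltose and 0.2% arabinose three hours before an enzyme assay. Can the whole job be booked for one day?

Arabinose, like the flashes or the buffer, may move the controls by itself. If it shuts down maltose utilization, the day will end with good guides looking useless.

For malQ this is a suspicion. For another carbon-utilization gene, gusA, that dose does suppress activity, probably because cells prioritize the sugar, while uninduced pBAD can leak enough dCas9 for 100-fold silencing. Book a pilot day first, with no arabinose as the default. Test a few guides, plus controls with and without maltose. If induction and silencing are both strong, schedule the screen that way. Otherwise, if all guides are weak, allow time to find a very low dose that spares the controls.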